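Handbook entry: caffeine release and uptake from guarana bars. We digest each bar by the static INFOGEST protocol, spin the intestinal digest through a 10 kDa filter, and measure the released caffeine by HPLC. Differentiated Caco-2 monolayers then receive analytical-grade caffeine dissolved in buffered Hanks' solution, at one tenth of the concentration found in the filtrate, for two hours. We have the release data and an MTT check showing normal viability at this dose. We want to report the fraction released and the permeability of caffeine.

Go ahead with the usual procedure. Filter choice threatens the barrier when the digest itself goes onto the cells. In that case, a 10 kDa filtrate diluted 1:10 can sharply lower transepithelial electrical resistance (TEER) despite normal MTT viability, and a 3 kDa filter is the better starting point. Results are mixed between laboratories, so anyone dosing digests should check TEER on their own cells. Here the filtrate goes only to the HPLC, and the cells receive pure caffeine in buffer. No digestive fluid reaches them.

1. Keep the 10 kDa filter, which removes intact enzymes before chromatography. Pass a caffeine standard through it to check for losses.
2. Calculate the released fraction as filtrate concentration multiplied by total digest volume, divided by the caffeine in the portion digested. This accounts for dilution by the digestive fluids.
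3. Wash the monolayers, equilibrate them at 37°C, and measure TEER. Exclude inserts below the usual acceptance limit, because they are already leaky.
4. Add the caffeine solution apically and fresh buffer basolaterally. Include buffer-only inserts to show the effect of handling.
5. Sample the basolateral side at intervals, starting early because caffeine crosses quickly. Replace the volume removed and correct for that replacement.
6. Measure TEER again and compare its change with that of the controls, as in any transport assay. Measure caffeine in both chambers to check the mass balance.
7. Calculate apparent permeability as Papp = (dQ/dt) / (A × C0), where dQ/dt is the initial linear transport rate, A is the insert area, and C0 is the starting apical concentration.

Report release from the bar and permeability of pure caffeine separately, since this design does not test how the food affects transport.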